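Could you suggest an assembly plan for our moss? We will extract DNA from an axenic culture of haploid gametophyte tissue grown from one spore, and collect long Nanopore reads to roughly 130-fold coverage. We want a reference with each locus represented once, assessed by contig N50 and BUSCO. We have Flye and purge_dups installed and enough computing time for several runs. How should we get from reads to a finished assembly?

Assemble once, using all your reads.

Extra rounds become worth considering when a heterozygous diploid yields separate contigs for its two alleles and one purge leaves too many behind. In deeply sequenced tunicates, repeatedly removing the reads of those contigs and reassembling clears the flagged copies and typically improves contiguity at first.

Your tissue is haploid and comes from one spore. It has no second haplotype, so those allelic contigs cannot arise. Similar sequences in your assembly are probably real copies, and discarding their reads would risk deleting parts of the genome.

Here is the plan.

1. Basecall the reads and carry out your normal quality checks. Confirm that the yield and read lengths meet your target.
2. Run Flye on the full set, using the Nanopore mode appropriate to your read accuracy.
3. Polish the consensus as you normally would, since base errors can disrupt gene models and lower completeness scores.
4. Identify chloroplast and mitochondrial contigs and list them separately. Screen for contamination as a routine precaution.
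5. Record total length, contig count and N50. Run BUSCO with a suitable plant dataset, noting the version so that others can reproduce the scores.
6. Map the reads back and inspect depth and joins. Most nuclear sequence should lie around one main depth peak. Examine any join that lacks spanning reads, and any region of unusually high depth, which could contain collapsed repeats.
7. Leave duplicated BUSCO genes in place when the reads support them. A duplication score above zero is no reason to purge a haploid assembly.

You do not need purge_dups for this sample. If you later want longer sequences, scaffold with the complete read set or add Hi-C data. Take the single polished assembly forward to annotation.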